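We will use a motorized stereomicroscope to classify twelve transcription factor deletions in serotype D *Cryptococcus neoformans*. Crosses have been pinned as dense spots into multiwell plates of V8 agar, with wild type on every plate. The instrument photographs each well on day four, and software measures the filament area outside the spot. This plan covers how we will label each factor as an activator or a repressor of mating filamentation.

Day-four area will not decide the labels, because a cross lacking a repressor can filament by about 8 hours yet finish with less fringe than wild type. We will also spread diluted, count-matched mixtures on thin V8 films and image the sparse interiors at about 8, 18 and 44 hours. Earlier onset with more filaments per microcolony than wild type will indicate a repressor, while later onset with fewer will support an activator. Experience with this reversal varies among laboratories, so we will check that overexpression has the opposite effect.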